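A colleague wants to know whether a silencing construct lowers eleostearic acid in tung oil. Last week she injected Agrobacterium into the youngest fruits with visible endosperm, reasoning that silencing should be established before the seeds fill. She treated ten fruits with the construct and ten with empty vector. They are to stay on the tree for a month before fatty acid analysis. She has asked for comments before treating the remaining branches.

My main concern is whether such young seeds will last the month. Fruits that look sound after a week can still abort. Castor shows how severe this can be: injection 20–30 days after pollination costs nearly every seed within 20 days. Waiting until oil synthesis is fastest, around day 40, brings losses down to roughly 50–60%, and that is with a dilute inoculum and a vent hole.

Those dates have a narrow evidence base and cannot be carried over to tung. She should use the remaining branches to compare several ages spanning oil filling, checking the stages by dissection. After a full month, she should open the fruits, count living seeds and test expression. The age to adopt is the youngest that supplies enough expressing seeds, since further delay adds existing oil that dilutes the effect.

Ten fruits also leave no margin. The number to inject is the number wanted divided by both the survival fraction and the expressing fraction among survivors. Controls must match in age, and their abortion rate should be reported, because unequal survival can distort the oil comparison.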